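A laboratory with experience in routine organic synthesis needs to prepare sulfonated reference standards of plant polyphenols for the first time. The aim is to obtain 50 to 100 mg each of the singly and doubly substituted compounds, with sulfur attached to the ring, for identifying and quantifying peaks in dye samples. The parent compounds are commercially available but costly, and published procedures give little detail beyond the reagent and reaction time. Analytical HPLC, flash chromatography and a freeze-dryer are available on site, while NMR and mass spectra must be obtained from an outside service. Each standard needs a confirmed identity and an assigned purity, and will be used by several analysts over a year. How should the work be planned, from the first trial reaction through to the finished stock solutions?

Develop the method by HPLC, reserving outside analysis for purified products.

1. Trial 10 mg portions in concentrated sulfuric acid, using warmth or dilute oleum for disubstitution.
2. Quench aliquots onto ice and analyse immediately, after three hours and next day. Labile sulfate esters mimic ring products, and some hydroxyl-rich rings lose extra sulfonic groups in the acidic crude within hours, even unheated.
3. Scale to about 300 mg. Neutralise disulfonates promptly, but for the mono, try stirring oversulfonated, extracted crude in acetonitrile/hexane, following by HPLC. Desalt and separate by C18 flash, then freeze-dry as sodium salts. Poorly retained disulfonates may need triethylammonium acetate, followed by ion exchange.
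4. Confirm identity and substitution position by accurate mass, proton NMR, HSQC and HMBC.
5. Assign content by quantitative NMR, because HPLC misses water and salts. Weigh stock portions in the same session.
6. Prepare 1 mg/mL stocks in aqueous methanol, corrected for content. Freeze amber single-use aliquots and check quarterly against fresh solutions.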